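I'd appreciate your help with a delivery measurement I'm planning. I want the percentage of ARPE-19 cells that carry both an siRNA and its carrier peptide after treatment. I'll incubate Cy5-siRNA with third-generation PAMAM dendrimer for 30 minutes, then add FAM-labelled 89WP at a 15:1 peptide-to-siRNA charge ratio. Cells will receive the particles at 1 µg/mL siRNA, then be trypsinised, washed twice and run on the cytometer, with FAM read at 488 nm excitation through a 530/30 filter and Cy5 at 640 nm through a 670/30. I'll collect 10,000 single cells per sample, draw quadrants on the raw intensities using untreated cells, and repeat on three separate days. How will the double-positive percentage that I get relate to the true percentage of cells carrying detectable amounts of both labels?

I picture a cell meeting these cationic particles: some stick to its surface and others enter endosomes. Trypsin and washing then remove part of the surface material. What remains outside would inflate a claim of internalisation, but it still counts as label carried, which is the question here.

Inside, FAM dims as endosomes acidify, possibly severalfold, and continues to experience that acidity while the cell waits for the cytometer. To change the percentage much, this would have to push many cells below the untreated threshold. With peptide in such excess, I expect most loaded cells to remain well above it, so losses should mainly affect the dimmest.

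As the cell crosses the lasers, could one dye impersonate the other? FAM is essentially unexcited at 640 nm, and Cy5 emits essentially nothing at 530 nm. Uncompensated quadrants are therefore reasonable, and singlet gating limits false pairing.

I expect the double-positive percentage to closely match the true percentage carrying detectable amounts of both labels, with counting error of about one percentage point or less at 95% confidence. I would keep the cells cold and run them promptly. The number describes both labels being associated with the same cell, without establishing intact complexes or cytosolic delivery.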